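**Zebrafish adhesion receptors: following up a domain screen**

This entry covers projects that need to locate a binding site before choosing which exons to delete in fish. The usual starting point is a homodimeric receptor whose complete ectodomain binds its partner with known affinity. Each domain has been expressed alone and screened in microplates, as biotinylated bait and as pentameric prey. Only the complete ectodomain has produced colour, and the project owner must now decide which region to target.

Blank wells arise either because a domain lacks the site or because the assay misses its binding. Lost dimerisation and washing are possible, unproven reasons for a miss. Such a domain can still show near-intact affinity by surface plasmon resonance (SPR), although nobody knows how often.

1. Take every domain to SPR before designing new constructs, because confirming only hits can discard the right one.
2. Capture 150 response units of biotinylated tag on streptavidin as a reference. Load each fragment and the complete ectodomain to 150 × construct mass / tag mass, so that molar amounts match.
3. Inject freshly gel-filtered monomeric partner at 0.1 to 10 times the intact KD. Aggregates would exaggerate affinity.
4. Fit reference-subtracted plateaus against concentration C with R = Rmax × C / (KD + C). Specific, saturable binding with near-intact KD locates the main site, though dimerisation may still matter.
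5. Retest negatives at higher density with a matched reference, since crowding might help fragments pair.
6. If all remain negative, check folding and oligomeric state, then try adjacent pairs and forced dimers, since some sites need more than one domain.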